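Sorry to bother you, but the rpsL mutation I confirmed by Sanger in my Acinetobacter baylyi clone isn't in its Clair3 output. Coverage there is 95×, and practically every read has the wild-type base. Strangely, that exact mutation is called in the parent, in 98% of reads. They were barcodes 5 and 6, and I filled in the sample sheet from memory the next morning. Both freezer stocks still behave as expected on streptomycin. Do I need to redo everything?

No, you almost certainly just swapped barcodes 5 and 6 on the sample sheet. The clone reads as wild type, the parent carries the clone's exact mutation, and the sheet was written from memory. Your Sanger result and the streptomycin phenotypes show that the stocks are fine, while such clean calls argue against contamination or a Clair3 problem. The DNA tubes could instead have been switched during extraction or barcoding, but the remedy is the same and the reads are still usable.

First, check any tube labels, plate map or bench notes, and make sure that no renaming step in your script crossed the files. If the strains have another known difference, such as a marker or deletion, look at it in IGV for independent confirmation. Should there be other samples on the run, check their identities too, because they came from the same remembered sheet. That matters most if any are sibling clones with the same rpsL mutation or other wild-type derivatives, which this site alone can't distinguish.

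Then correct the sheet, keeping the original and a dated note of what you changed and why. Leave the raw files under their barcode names and regenerate the downstream results, so that the sample names inside the BAMs and VCFs are right as well. There is no need to basecall again. Do repeat any step that subtracted the parent's variants or used its assembly as the reference, since that comparison ran backwards and could have hidden secondary mutations in your clone.

If the identities remain ambiguous, pick another variant unique to the presumed clone's reads and Sanger sequence that site from both freezer stocks. I'd only resequence, from fresh cultures, if that disagrees or if nothing distinguishes the pair from other samples on the run.

Next time, write the barcode number on each DNA tube as you add it and photograph the rack. It's a common slip, and you caught it in time.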